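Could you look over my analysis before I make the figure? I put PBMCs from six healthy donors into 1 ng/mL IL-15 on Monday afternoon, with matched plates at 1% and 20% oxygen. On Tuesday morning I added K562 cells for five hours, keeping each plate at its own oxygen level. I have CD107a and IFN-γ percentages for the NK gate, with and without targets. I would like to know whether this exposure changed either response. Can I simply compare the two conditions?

Yes, compare them directly. That comparison can mislead after a week in IL-15, when the 20% controls have divided and apparently lost cytokine output, so that hypoxic cells look better at making IFN-γ. Your cells were challenged the morning after seeding, before NK cells have had time to divide, so this drift does not apply.

For each donor and marker, subtract the no-target percentage from the K562 percentage. Plot both oxygen conditions, run a paired comparison across donors, and report the result as the effect of overnight hypoxia on these two responses.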